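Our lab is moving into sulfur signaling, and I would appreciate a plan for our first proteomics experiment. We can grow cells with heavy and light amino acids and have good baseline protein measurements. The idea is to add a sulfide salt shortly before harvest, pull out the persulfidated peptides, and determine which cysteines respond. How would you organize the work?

The choice of treatment matters most. Brief NaSH or Na₂S can produce almost no measurable site increases, even in an assay where most sites respond to polysulfide or to hours of a slow-release donor. The evidence for this is narrow, and laboratories get different results. Some cell types show clearly higher total persulfidation after 1 to 24 hours of sulfide salt. What accounts for that contrast remains untested.

1. Begin with a pilot in your own cells and assay. Measure the intended pulse against vehicle, alongside 30 minutes of 200 μM Na₂S₄. Without that positive control, an ineffective treatment and a broken enrichment can look alike.
2. Prepare every sample by trichloroacetic acid quenching and denaturing iodoacetyl-biotin labeling. Pool the isotope pairs, digest, and set aside unenriched input. Load streptavidin beads and elute with TCEP, which cleaves the disulfide holding persulfide peptides but leaves ordinary thiol peptides attached. Finish with iodoacetamide.
3. Remove cysteine-free peptides from the eluate data, and do not be surprised to lose nearly half. To assess disulfide-linked false positives, confirm that only about 1-2% of bead-retained peptides bear both labels.
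4. Divide the treated/vehicle ratios by the median for non-cysteine input peptides. A good donor moves most of the eluate, so the eluate cannot serve as its own baseline.
5. Compare the distributions. When polysulfide alone shifts, sulfide has induced nothing detectable, and a total persulfidation assay on parallel dishes will show whether that holds across assays. When neither shifts, inspect reagents, capture, and normalization.
6. Choose polysulfide for mapping susceptible cysteines. For questions about sulfide itself, explore concentrations and times in cells, retaining the control.
7. Collect four replicates, swapping labels. Accept sites quantified in at least three that rise 1.3-fold or more, with p ≤ 0.05 in a one-sample t-test of log ratios. Sparse hits may be noise unless they withstand multiple-testing correction.

A negative result still allows for changes on scarce proteins and other biological effects.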